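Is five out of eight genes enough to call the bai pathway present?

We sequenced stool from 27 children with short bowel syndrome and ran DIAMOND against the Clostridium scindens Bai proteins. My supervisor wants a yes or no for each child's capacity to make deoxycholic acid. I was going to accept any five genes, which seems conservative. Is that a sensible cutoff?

No, because it matters which five. Short bowel samples with hardly any secondary bile acids can contain hits to baiA, baiB, baiCD, baiF and baiH, probably from large enzyme families shared with nonproducers. Anchor your answer on baiE.

Expand your database first, or your negatives will be unreliable. Add Oscillospiraceae CAG:103 and UBA11811, Dorea AM58-8 and Eubacterium c-25, plus homologs as decoys. Simply lowering identity lets in baiE-like genes unconnected to a full operon. Rerun all eight proteins at 80% identity over 30 residues, ask for two independent fragments each, and read the table child by child.

- Say yes for baiE with baiG or baiI, checking that the common five are there too.
- Say no when those three are all missing, with a caution for shallow libraries.
- Otherwise, examine the alignments and follow baiE. Lacking baiG or baiI does not rule out production.

These cutoffs have not been independently validated. Test a few stools chemically to see whether deoxycholic and lithocholic acids track your answers.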